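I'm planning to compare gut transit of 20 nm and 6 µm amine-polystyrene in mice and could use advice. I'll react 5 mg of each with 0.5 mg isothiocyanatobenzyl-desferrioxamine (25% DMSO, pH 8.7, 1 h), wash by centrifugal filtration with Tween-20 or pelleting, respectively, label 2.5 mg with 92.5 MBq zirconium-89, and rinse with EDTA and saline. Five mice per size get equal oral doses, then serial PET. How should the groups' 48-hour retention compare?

Expect very little retention in either group at 48 hours, probably around a percent of the dose or less as a rough estimate, with no large difference between sizes.

Mouse gut contents pass through in hours, so both preparations should move from stomach to caecum and colon early on and leave mostly in the faeces within the first day. The 6 µm beads are too large for appreciable absorption. The 20 nm particles may linger somewhat in mucus, and a trace may cross the epithelium, but they tend to aggregate in gut fluids, and mucus itself is continually shed.

PET follows zirconium, so label loss is worth a thought. To create false retention, however, zirconium would have to both detach and be absorbed. The thiourea linkage and desferrioxamine complex should largely survive this short passage, your EDTA rinse removes loosely bound metal, and released zirconium is poorly absorbed from the gut. It is therefore unlikely to change the comparison.

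Scan at roughly 1, 3, 6, 12, 24 and 48 hours, since any size effect is most likely to appear in the early transit curves. Keep feeding the same in both groups, limit access to faeces, and report decay-corrected percentages of the administered dose. With a 78-hour half-life, about 65% of the activity remains undecayed at 48 hours, so terminal gamma counting of gut and organs can quantify residues too faint to image.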